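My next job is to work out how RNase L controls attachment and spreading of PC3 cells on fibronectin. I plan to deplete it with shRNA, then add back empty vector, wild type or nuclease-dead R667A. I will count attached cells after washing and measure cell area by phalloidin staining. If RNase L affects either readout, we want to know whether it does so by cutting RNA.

What would I conclude if R667A failed? Less than I'd like. It fails to restore suppression of migration in depleted prostate cancer cells, yet the activator-contact mutant Y312A succeeds, although both appear inactive in HeLa rRNA cleavage assays. That is just one mutant, and I don't know whether spreading will follow migration, so I need to test it directly.

The most useful change is to put Y312A beside my three planned constructs. I'll blot for comparable expression and measure poly(I:C)-induced rRNA cleavage in my own PC3 cells, where Y312A might still cut. If it rescues but retains activity, I'll choose another variant.

I'll also express residues 1–335, with whole ankyrin repeats and no nuclease domain, in knockout cells, where leftover enzyme can't help. It should shift my readouts away from empty vector as full-length protein does before I call it a rescue.

If all the inactive mutants fail, a need for cleavage stays my unproven working model. If one rescues without detectable activity and the fragment rescues the knockout, I'll call cleavage dispensable for that readout.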